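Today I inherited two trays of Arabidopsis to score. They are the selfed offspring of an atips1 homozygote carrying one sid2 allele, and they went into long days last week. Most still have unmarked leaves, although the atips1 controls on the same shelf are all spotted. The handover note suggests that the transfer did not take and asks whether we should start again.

Before discarding anything, I need to know what a heterozygote looks like in this background. Expecting mostly spotted plants assumes that sid2 is recessive for lesion suppression. In atips1, however, losing one SID2 copy is enough to prevent lesions, so three clean plants per spotted plant is the expected outcome.

I will confirm that the controls shared the family's light, day length and age at transfer, since older plants form fewer lesions. If they did, failed induction is a poor explanation. Next I will test the counts against both 3:1 and 1:3 and run PCR on both classes.

With dominant suppression, spotted plants should be SID2/SID2, while clean ones should be about two thirds heterozygous and one third sid2/sid2. Escapes would instead put SID2/SID2 plants in the clean group. That check is worth doing because the dominance is known from just one allele combination.

The trays stay for now, and I will label nothing as a double mutant on appearance alone.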